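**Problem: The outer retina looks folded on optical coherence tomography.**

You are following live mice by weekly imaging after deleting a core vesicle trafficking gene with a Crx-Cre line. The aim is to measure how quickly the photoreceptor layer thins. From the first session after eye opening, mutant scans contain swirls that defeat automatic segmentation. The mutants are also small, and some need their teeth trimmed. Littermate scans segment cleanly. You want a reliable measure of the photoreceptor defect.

The usual fix is to trace the layers by hand and report the folds as a photoreceptor phenotype, but this assumes that only photoreceptors lost the gene. The 12-kb promoter Crx-Cre also acts in retinal pigment epithelium (RPE) and brain, which need trafficking genes too. Folds accompanied by small bodies and bad teeth should make you suspect wider deletion. Electroretinography will not settle it, because photoreceptor deletion alone can abolish responses.

**Remedy**

1. Ask the supplier which construct you have.
2. If it is the 12-kb transgene, repeat the cross with the 219-kb BAC-Crx-Cre, which has no detectable RPE activity. This is the decisive change.
3. Check with a tdTomato reporter that the RPE is spared, and note any bipolar cell labeling.
4. Verify protein loss on sections, and examine layering and nascent discs at postnatal day 9, before imaging begins.

The layers may now lie flat even though outer segments still fail. That would not prove that the RPE caused the folds, since Cre timing and efficiency may also differ. Experience with this substitution is narrow, so confirm it for your gene.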